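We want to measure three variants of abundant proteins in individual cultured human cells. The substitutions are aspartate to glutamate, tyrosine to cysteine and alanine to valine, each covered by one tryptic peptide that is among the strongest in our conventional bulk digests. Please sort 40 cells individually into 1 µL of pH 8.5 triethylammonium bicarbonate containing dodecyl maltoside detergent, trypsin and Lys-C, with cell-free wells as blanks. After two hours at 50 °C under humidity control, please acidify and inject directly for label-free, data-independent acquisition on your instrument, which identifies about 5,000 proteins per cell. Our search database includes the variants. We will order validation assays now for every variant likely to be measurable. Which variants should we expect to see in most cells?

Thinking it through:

At about 5,000 proteins per cell, the strongest peptides from abundant proteins should sit well above the detection limit. Even if a variant is heterozygous and its signal halves, sensitivity should be adequate. None of these substitutions adds or removes lysine or arginine, so cleavage should also be similar to bulk. What matters is whether each peptide reaches the instrument in the same chemical form.

Conventional bulk digestion includes reduction and alkylation, which turns cysteine into one stable, capped species. This single-cell mixture has neither reagent. The tyrosine-to-cysteine peptide will therefore carry a free thiol for two hours at 50 °C and pH 8.5. That is about the thiol's pKa, so roughly half will be reactive thiolate, in a tiny droplet with ready access to oxygen. Could the cell's glutathione protect it? A few picolitres diluted into a microlitre takes millimolar glutathione down to around ten nanomolar, which is far too little. The peptide risks being split among disulfides and oxidised forms. Any surviving free thiol would also be 57 daltons lighter than the usual carbamidomethylated form, so a search with that fixed modification would miss it. Correcting the search would not recover the oxidised material, and its strong bulk signal is therefore a poor guide.

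Aspartate to glutamate adds 14 daltons and preserves the charge, while alanine to valine adds 28 and a little hydrophobicity. Neither introduces a reactive group, and dodecyl maltoside limits adsorption. Either variant might share an isolation window with its normal counterpart, but fragments spanning the substitution, together with retention time, should distinguish them. The blanks will help reveal background from the sorting fluid.

My forecast is that the aspartate-to-glutamate and alanine-to-valine variants will appear in most cells, while tyrosine to cysteine will probably be sporadic or absent. I am fairly confident of the first two and somewhat less certain of the cysteine loss, since results on skipping reduction differ between labs. Order validation assays now for the glutamate and valine variants only.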